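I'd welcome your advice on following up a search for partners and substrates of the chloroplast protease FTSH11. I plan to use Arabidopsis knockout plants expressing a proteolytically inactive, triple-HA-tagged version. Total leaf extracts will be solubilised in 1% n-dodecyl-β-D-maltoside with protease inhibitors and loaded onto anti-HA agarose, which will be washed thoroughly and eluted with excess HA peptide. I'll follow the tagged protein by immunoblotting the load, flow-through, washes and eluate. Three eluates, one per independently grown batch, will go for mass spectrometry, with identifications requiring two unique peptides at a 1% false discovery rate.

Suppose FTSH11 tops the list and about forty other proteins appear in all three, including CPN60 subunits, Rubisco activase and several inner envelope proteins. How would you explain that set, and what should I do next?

Recovering FTSH11 shows that the capture worked, but nothing here shows that the other proteins depend on it. CPN60 and Rubisco activase are abundant, so even a tiny fraction surviving the washes would be detectable. Peptide elution reduces this background without removing it. Background also recurs across batches, and the 1% false discovery rate concerns only protein identity. Carryover could therefore explain much of the list.

Even proteins that depend on the bait need not be substrates. CPN60 may bind incompletely folded FTSH11, while envelope proteins may share incompletely solubilised membrane with it.

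The forty proteins are best read as candidates, probably comprising substantial background and some real associates, which these data cannot separate. The next step is to repeat the purification alongside plants lacking the HA tag, ideally adding an unrelated HA-tagged inner envelope protein, and compare quantitative enrichment across three batches. Enriched candidates then merit reciprocal pull-downs. Substrates should generally be recovered better with inactive than with active FTSH11-HA and should turn over more slowly in the knockout.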